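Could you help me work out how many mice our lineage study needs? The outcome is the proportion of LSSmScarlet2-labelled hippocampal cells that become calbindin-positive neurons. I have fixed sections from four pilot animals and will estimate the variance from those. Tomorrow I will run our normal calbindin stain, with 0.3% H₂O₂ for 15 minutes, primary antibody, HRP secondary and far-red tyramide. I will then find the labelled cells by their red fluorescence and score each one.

Change the stain before estimating any variance. Even that mild peroxide block can abolish LSSmScarlet2 fluorescence, removing your denominator. Partial loss would leave mainly strong expressers, so you would size the study on a biased subset.

Drop the peroxide and tyramide, and detect calbindin with a far-red fluorophore-conjugated secondary. Photograph one field before and after staining at identical settings, alongside a buffer-only section, and confirm that faint red cells remain countable. Then divide double-positive cells by all red cells in each mouse, and use the spread between mice in your power calculation.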